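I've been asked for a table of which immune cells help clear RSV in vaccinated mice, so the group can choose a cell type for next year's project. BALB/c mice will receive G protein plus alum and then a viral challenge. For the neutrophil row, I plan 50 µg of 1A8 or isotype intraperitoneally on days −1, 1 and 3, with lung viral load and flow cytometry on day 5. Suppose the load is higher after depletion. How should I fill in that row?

I can't enter "neutrophils" on that result alone. In this model, this regimen lowers lung eosinophils as well, so we could spend next year on the wrong cell.

Roughly two thirds of the eosinophils here stain low to moderate for Ly6G, and that subset disappears with treatment. A Ly6G-negative gate would hide the loss. I'll identify both populations without Ly6G, counting eosinophils as CD11b-positive, Siglec-F-positive, CD11c-low cells with high side scatter and checking identities on cytospins.

The table also needs an eosinophil arm. I'll inject 100 µg of anti-CCR3 (6S2-19-4) intraperitoneally in 200 µL PBS on days −1 and 2, alongside a rat IgG2b group. From absolute counts, each antibody's percent loss is 100 × (1 − treated count / isotype count). Anti-CCR3 must match or exceed the eosinophil loss from 1A8 while sparing neutrophils.

If only 1A8 raises viral load, the row reads "neutrophil contribution supported". If both do, I'll first try 1A8 against isotype in eosinophil-deficient mice, where a persisting effect would support a separate neutrophil role. Failing that, I'll enter "anti-Ly6G impaired clearance while lowering both populations".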